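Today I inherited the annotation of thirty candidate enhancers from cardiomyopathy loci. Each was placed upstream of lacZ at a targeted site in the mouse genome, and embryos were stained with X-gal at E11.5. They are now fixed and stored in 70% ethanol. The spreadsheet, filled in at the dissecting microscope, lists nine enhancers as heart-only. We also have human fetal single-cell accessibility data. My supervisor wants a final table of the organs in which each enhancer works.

"Heart-only" claims that the liver is inactive, and I cannot support that yet. Liver stain can be overlooked or credited to the heart, probably because the liver is blood-coloured and sits directly beneath it. The miss rate is unknown. I need sections even from embryos that look clear, since cutting only doubtful ones would leave confident mistakes in the table.

First I will photograph and rescore the intact embryos, inspecting the liver separately and keeping its negatives provisional.

With a small panel I would section every enhancer. With thirty, I will start with those that are heart-positive or accessible in liver. For each enhancer, I will take the strongest overlapping peak, depth-normalise and log-transform its signal, and z-score it across cell types. A top score in any liver population, including erythroblasts, earns a flag. Accessibility predicts activity only modestly, so it just tells me where to look.

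The histology request must explicitly say "no xylene", because xylene can dissolve the blue product. From 70% ethanol, the embryos will go through 80%, 95% and three changes of 100% ethanol, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0, for 20 minutes per bath. I will avoid xylene in dewaxing and mounting too.

I will cut 5 µm sections through heart and liver, imaging in bright field without counterstain for the blue, and with haematoxylin and eosin for anatomy. A positive needs stain inside liver cells on at least two sections. That includes the round, dark erythroblasts in the sinusoids, since the activity need not be in hepatocytes. I will compare a nontransgenic embryo and check that the stain in my photographs survived.

Integration was targeted, so two independent embryos must agree, whereas random integration would need three. Any new domain means cutting more embryos. My table will give positive/scorable counts and the examination method, with unsectioned liver negatives marked "not detected in whole mount". Finding liver activity will not cancel confirmed heart activity.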